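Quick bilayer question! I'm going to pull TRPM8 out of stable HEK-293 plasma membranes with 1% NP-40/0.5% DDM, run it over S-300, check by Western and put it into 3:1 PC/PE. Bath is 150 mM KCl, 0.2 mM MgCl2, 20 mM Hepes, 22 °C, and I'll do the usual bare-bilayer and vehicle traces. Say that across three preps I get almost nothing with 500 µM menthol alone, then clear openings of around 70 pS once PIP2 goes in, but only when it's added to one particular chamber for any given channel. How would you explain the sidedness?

I start with which ligand can cross the membrane. Menthol is small and lipophilic, so it reaches its site from either chamber. PIP2 has a large, highly charged headgroup and barely flips between leaflets during a recording, so it acts only on the side where it is added. TRPM8 binds it at the cytoplasmic face, and detergent extraction and gel filtration should strip away much of the native PIP2. That would explain why menthol alone does so little.

I do wonder whether a native HEK-293 channel could be responsible, since S-300 separates only by size and a Western doesn't establish purity. TRPM7, for example, is present in these cells and depends on PIP2. But a contaminant would have to insert repeatedly in preference to overexpressed TRPM8, across three preps, and also resemble it in conductance and ligand requirements. Roughly 70 pS in this potassium solution fits TRPM8 well, so I think that is unlikely. Showing that the openings weaken without menthol or are blocked by AMTB would settle the identity.

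I also consider whether residual detergent and PIP2 could simply be making pores. Those would tend to give irregular conductances, and I wouldn't expect a consistent step size with a strict preference for one side of a symmetric bilayer.

So I'd explain the sidedness by channel orientation. Each TRPM8 inserts facing one way and stays that way, and the effective chamber is the one facing its cytoplasmic domains, where PIP2 can reach the site formed by the TRP domain and neighbouring regions. If that chamber varies between channels, they are inserting in both orientations, and if it is always the same, insertion is biased. I'd expect outward rectification to agree, with open probability rising when the PIP2-sensitive side is made positive.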